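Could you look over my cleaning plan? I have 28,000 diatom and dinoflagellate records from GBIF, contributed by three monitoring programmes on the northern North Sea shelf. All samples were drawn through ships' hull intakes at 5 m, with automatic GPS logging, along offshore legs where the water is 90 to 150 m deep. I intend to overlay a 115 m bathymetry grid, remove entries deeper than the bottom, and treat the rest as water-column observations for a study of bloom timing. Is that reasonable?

Yes, go ahead. The deciding detail is the intake, which puts every sample at least 85 m above the seabed.

I would answer differently if your download pooled grabs, dredges and bottom trawls. Those samples come from the very depth at which the filter cuts, so small disagreements with the grid may reject good observations. Shelf compilations of that kind can lose around half of their records with depths, leaving very few benthic ones, even though a broad check against the 500 m contour rejects almost nothing. There, the two checks need separate runs and separate totals. You are also on the shelf, but a grid error of ten or twenty metres cannot change the outcome for any of your samples.

Here is how I would proceed.

1. Save the original download, and express sampling and seafloor depths in metres, positive downward. Many grids store the seabed as a negative elevation.

2. Extract the pixel value at each position. List any records without a value separately, since an offshore position should have one.

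3. Subtract the seafloor depth from the sampling depth. Your results should lie between roughly −85 and −145 m.

4. Remove rows with a positive result. Given how the water was collected, these must contain a mistake in the record or the overlay.

5. Plot a histogram of the differences and count removals by programme. Other groups' experience with this filter is mixed, so this is your own confirmation that it costs next to nothing. If one programme stands out, see whether it entered the depth of the water in place of the intake depth.

6. State the rule and the number removed in your methods, then carry on with the bloom analysis, treating the retained records as planktonic.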